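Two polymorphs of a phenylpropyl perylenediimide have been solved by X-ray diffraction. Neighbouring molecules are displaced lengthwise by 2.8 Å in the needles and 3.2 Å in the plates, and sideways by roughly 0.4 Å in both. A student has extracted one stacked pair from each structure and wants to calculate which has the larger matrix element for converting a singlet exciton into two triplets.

Retain each side chain through any atoms overlying the partner's core, keeping at least ethyl in its crystal orientation. The reason follows from how the coupling arises.

Build singlet state i and triplet-pair state f from monomer states, mixing both charge-transfer configurations into each. With Hamiltonian elements H and overlap S, symmetric orthogonalisation gives

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²),

which should be evaluated for both exciton combinations.

A monomer's excitation energy depends on frontier orbitals with nodes at nitrogen, so it hardly senses the substituent. However, H_if and S_if depend on orbital tails between molecules. At these slips, chain hydrogens can sit beside the partner's active orbitals and perturb that region. Expect V to move in either direction, by as much as about twofold.

Hydrogen and methyl caps both delete those atoms, so they can agree while misordering the polymorphs. This explanation is inferred from limited calculations and geometry. Therefore, compare V with full phenylpropyl groups once per polymorph, extend the cap if needed, and accept only an ordering well beyond the residual discrepancy.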